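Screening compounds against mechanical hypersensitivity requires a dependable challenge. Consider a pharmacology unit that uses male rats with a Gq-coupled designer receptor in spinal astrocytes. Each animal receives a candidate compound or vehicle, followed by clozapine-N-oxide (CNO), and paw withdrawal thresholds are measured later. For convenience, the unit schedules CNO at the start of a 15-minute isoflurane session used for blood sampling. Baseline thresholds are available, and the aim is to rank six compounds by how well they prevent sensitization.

A prevention screen works only if the vehicle group becomes sensitized, and this schedule may stop that from happening. Astrocytic Gq activation appears to strengthen nociceptive synapses when it coincides with low-threshold input from touch and movement. When that input is missing, it weakens them. Rats anesthetized for the opening minutes can thus have normal thresholds long after waking. Every compound would then look protective against baseline and useless against vehicle. Giving all groups identical anesthesia does not solve this.

The screen should be arranged as follows.

1. Move anesthetized sampling to a separate day, and habituate the animals to handling.
2. Give the compound or vehicle, then inject CNO at 3 mg/kg intraperitoneally into the awake rat. Allow free movement immediately.
3. Keep handling constant and record activity for at least 15 minutes. A strongly sedating candidate might reduce the necessary input, so flag it for follow-up.
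4. Include CNO-treated control-vector rats for every treatment.
5. Measure thresholds at roughly 1.5, 4.5, 24 and 48 hours, and express each as a change from that animal's baseline.
6. For each treatment, calculate sensitization as mean receptor-group change minus mean control-vector change. Rank compounds by how far they move this value toward zero relative to vehicle, choosing group sizes from pilot variability.

If the combined session cannot be abandoned, first compare it with awake dosing, using both vectors and a preimplanted cannula for the anesthetized animals. Expect little sensitization after anesthetized dosing. Verified expression and a responsive awake group are needed to interpret that absence.

This guidance has a narrow evidence base in male rats, and direct anesthetic effects have not been excluded as a cause of the behavioral difference. Shorter or lighter anesthesia is untested, and females or chronic pain models may behave differently. Each needs its own pilot with an awake-dosed positive control.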